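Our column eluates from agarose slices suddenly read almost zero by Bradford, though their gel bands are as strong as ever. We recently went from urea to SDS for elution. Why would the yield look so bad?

Your yield is probably fine, given the unchanged bands. SDS interferes with dye binding in the Bradford assay and can raise the blank enough to swamp the protein signal, whereas urea is well tolerated.

To confirm it, measure the same amount of BSA in water and in your elution buffer, each against its own blank. A collapsed response in the buffer settles it.

Switch to BCA, which tolerates up to about 5% SDS, and make the standards in elution buffer. If that contains DTT or mercaptoethanol, use a reducing agent compatible version. For very dilute eluates, estimate the amount from band intensity against BSA standards on the same gel.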